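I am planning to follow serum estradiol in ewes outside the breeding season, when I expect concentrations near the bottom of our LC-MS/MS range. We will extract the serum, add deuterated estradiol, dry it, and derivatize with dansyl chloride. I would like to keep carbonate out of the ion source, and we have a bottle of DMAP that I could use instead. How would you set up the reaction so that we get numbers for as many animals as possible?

Order some quinuclidine. In acetonitrile it gives about as much signal as carbonate, and it works for dansylating serum extracts, though with the usual dansyl background and interfering peaks. DMAP would cost you around a third of the signal, which your deuterated standard would mask without rescuing the lowest samples. That unexplained penalty exceeds half with pyridine-3-sulfonyl chloride, although DMAP is the better partner for the aryl fluoride MPDNP-F.

Combine each dry extract with 20 µL of 2 mg/mL dansyl chloride and 20 µL of 1 mg/mL quinuclidine, each in acetonitrile. After 15 minutes at 60 °C, evaporate, take up in 40 µL of mobile phase, and inject 10 µL.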